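Dear student,

When you tell a model something you don't really know, it will skew its other answers to agree with you. Consider a program that labels a worm's movements as roaming or dwelling. Insist that the scatter is bell-shaped, and it can explain a freak frame only as a change of behaviour. It reports bouts of seconds where they last minutes, so a mistake about noise becomes a claim about worms.

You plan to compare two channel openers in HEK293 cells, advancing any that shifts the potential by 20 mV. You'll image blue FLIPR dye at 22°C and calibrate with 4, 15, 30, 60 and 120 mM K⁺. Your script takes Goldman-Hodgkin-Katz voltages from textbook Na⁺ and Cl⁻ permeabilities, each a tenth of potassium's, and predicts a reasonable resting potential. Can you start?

Notice which numbers your data will never be allowed to correct. If they're wrong, the adjustable ones must be wrong in compensation. Those permeabilities are your bell curve, and the dye's apparent charge, z, is your bout duration. If they're too generous, the calculated voltages crowd together and each millivolt seems to yield too much fluorescence. A real 24 mV shift could read as 16, and you'd discard a good compound. A believable resting potential doesn't validate that slope.

Keep the solutions, but change the script. Fit ln(F/F0) against ln(K/4) for the four steps above 10 mM, leaving the intercept free; the slope is −z. This Nernst calibration can be within about 10% of voltage clamp if K⁺ controls the potential, which isn't true of every lab's HEK cells. Have the script print z for comparison with −0.7. A magnitude of at least 1 warns of underestimated shifts. One well short of 0.6 may mean shifts inflated twofold or more, and needs checking by patch clamp before you advance either compound.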